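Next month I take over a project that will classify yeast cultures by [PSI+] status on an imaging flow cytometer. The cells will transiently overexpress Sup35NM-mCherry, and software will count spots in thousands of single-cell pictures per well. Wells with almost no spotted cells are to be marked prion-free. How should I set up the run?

I should switch to Sup35NM-GFP and put known [PSI+] and [psi-][pin-] wells on each plate. Despite being functionally active, the mCherry fusion usually looks diffuse in prion carriers, and photographing more cells won't make that evidence of absence.

The positive well must show clear spots on this instrument before I accept any negatives. Another tag would have to reveal them about as often as GFP. A [psi-][PIN+] well will show what induction itself creates. Any well cleared only by mCherry gets rerun in green.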